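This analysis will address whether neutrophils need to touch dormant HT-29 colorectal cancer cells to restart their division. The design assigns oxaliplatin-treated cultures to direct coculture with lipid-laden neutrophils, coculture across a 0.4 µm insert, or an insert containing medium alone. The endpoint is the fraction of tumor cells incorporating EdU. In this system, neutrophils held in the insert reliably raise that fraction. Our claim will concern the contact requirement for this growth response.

We will compare EdU incorporation beneath neutrophil inserts with that beneath medium-only inserts, treating each blood donor as a replicate. Conditioned medium would be needed if we were interpreting an absence of lipid label across the membrane, since in this cell pairing the medium can deliver label when the insert shows none. Here the endpoint is growth, and the response occurs across the membrane. The usual reading therefore holds, and no extra arm is required. We will make no inference about lipid transfer, and will report the increase as showing that reactivation does not require contact.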